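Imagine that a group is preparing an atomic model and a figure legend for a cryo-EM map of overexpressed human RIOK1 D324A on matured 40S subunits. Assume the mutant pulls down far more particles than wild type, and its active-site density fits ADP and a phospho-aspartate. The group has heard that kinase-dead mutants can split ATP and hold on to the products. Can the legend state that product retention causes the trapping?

**1. What belongs in the model?**

ADP and a phospho-aspartate belong there, because they fit the density. The name "kinase-dead" is no reason to build intact ATP. Nor would a blank steady-state or free-phosphate assay be, since either can miss one cleavage whose products stay bound.

**2. How can the group test for cleavage?**

They should run a single-turnover time course with alpha-labelled ATP on wild type, D324A and a binding-deficient control, with and without particles. They must denature samples to count all ADP, measuring free phosphate in parallel. ADP above the control shows cleavage. The first follow-up would then be to compare buffer, ATP and non-hydrolysable AMP-PNP on stalled particles.

**3. Can retention be given as the cause?**

It can be given as the leading explanation, though very slow splitting or changed contacts with the subunit remain possible. A map of matured subunits also cannot reveal the nucleotide state before rRNA cleavage. They should write: "D324A accumulates on matured 40S subunits with density fitting ADP and a phospho-aspartate, and is most likely trapped by retaining the products of ATP cleavage."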